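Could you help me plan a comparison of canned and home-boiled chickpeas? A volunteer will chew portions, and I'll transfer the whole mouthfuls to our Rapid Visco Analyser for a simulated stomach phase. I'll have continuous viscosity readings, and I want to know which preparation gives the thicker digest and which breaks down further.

First, stop a pilot run of each preparation early and see whether a lump is riding on the paddle. Chewed cereal foods get dragged around this instrument's smooth cup, so their traces can't be assumed to describe a mixed digest. That has been noted only in passing, and how chickpeas mix isn't established, with or without modifications.

If either preparation drags, fix three plastic strips, each 1 × 1 × 50 mm, upright and equally spaced on the inner wall. These baffles leave about 1 mm to the standard paddle. They work for cereals, so repeat the pilot to confirm that they do for chickpeas.

Borrow the cereal conditions: 25 ml at about 12.5% solids, with pepsin at pH 3, stirred at 120 rpm and 37 °C for 120 minutes. Treat final viscosities as comparative.

Any brief spikes in a baffled cup might be pieces catching in the gap, and their duration won't tell you which digest ends finer. For that, neutralise with bicarbonate and wet-sieve the same day on meshes from 3150 to 250 µm.

Keep the smooth cup if both preparations mix. Otherwise, run both in the baffled cup once it passes your check.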